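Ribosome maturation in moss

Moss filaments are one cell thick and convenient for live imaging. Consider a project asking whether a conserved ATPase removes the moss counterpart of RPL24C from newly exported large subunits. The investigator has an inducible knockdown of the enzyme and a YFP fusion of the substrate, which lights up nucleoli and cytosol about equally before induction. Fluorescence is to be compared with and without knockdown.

A reporter that already fills the cytosol is unsuitable, because bound protein can increase while total fluorescence decreases. Arabidopsis RPL24C-YFP dims there when release fails. Instead, tag a normally nucleolar factor that departs later, preferably the NOG1-1 counterpart with N-terminal YFP. Verify its dark cytosolic baseline, image both conditions identically, and score a gain in mean cytosolic intensity minus background. Applying this to moss is an extrapolation, so confirm by mass spectrometry that the RPL24C, NOG1-1 and BUD20 counterparts accumulate in cytosolic 60S fractions.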